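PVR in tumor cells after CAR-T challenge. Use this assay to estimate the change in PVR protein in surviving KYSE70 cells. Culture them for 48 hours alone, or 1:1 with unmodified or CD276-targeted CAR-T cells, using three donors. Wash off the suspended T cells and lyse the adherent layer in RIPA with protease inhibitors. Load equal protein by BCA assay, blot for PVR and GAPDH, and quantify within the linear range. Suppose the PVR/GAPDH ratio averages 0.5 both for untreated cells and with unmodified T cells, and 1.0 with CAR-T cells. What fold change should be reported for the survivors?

The step I would look at hardest is the wash, because it decides whose protein enters the lysate. CAR-T cells grip their targets, so some will remain on the adherent layer and contribute GAPDH. However, T cells are much smaller than these carcinoma cells, and although activated T cells can express PVR, they are unlikely to carry more per unit of GAPDH. Their presence should therefore dilute the ratio. To create a doubling, T cells supplying a fifth of the GAPDH would need six times the tumor cells' PVR/GAPDH ratio, which is implausible. If they supplied roughly a tenth and had no PVR, the true change would be about 2.2-fold, which barely alters the answer.

Killing could also affect the denominator, since damaged cells leak GAPDH while retaining membrane proteins. For that to explain the result, about half of the GAPDH associated with the PVR-bearing material would have to be lost. Dead cells mostly detach and leave with the wash, so this is unlikely in a washed adherent layer. The unchanged ratio with unmodified T cells also argues against an effect of co-culture or handling alone, although it does not reproduce the killing.

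The remaining steps treat the samples alike. Direct lysis avoids trypsin cleavage of the PVR ectodomain, RIPA extracts this single-pass protein well and is compatible with BCA, and the inhibitors and cold handling should limit digestion by proteases from residual T cells.

Report an approximately twofold increase in PVR/GAPDH in the surviving adherent cells (1.0 divided by 0.5), relative to either control, with no change from unmodified T cells. This describes total cellular PVR in the survivors, whether it arose through induction or through preferential survival of cells that already had more.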